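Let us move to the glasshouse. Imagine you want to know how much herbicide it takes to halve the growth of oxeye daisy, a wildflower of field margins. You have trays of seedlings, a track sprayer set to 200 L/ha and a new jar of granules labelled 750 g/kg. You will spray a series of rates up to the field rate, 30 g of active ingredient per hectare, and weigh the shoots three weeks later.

Which number in that story did you take on trust? It was the 750. If the jar is weak, all your doses shrink together. You still get a lovely curve, but it sits in the wrong place, and the herbicide looks gentler than it is. A strong jar does the reverse. Your balance and sprayer cannot tell you, since neither measures active ingredient. The gap is usually modest, but it can reach a few tens of percent. We have little evidence about how common that is, and somebody else's figure will not correct your jar.

So your first and most important job is to assay it. Take three representative portions and run a validated chromatographic method against a certified standard. Make sure recovery is acceptable and the portions agree. If the answer surprises you, run it again.

Second, weigh according to that answer. The grams you need are 1000 × R × V ÷ (D × C), with rate R in g/ha, volume V in litres, deposit D in L/ha and measured content C in g/kg. Suppose C were 625. A litre at your top rate would take 0.24 g, where the label suggested 0.20.

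Third, draw a sample from every stirred mixture as it goes into the sprayer, and analyse that too. If it is off, look for settling, degradation or a slip in the mixing or the assay.

Fourth, spray discs before, during and after the series, and weigh them before they dry. Each microlitre per square centimetre means 100 L/ha.

Finally, multiply the g/L you found by the L/ha you found. Plot shoot weight against that, and check that you really reached 30 g/ha.

What if the chemist is busy? Freeze aliquots with spiked stability controls and correct later. If there is no chemist at all, ask for the lot's certificate of analysis, include a higher rate and tell your readers the rates are nominal.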